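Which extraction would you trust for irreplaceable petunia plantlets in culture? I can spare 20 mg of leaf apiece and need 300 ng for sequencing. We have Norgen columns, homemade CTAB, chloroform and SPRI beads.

I'd use CTAB, one chloroform extraction and then SPRI beads, which avoids losing a tiny pellet. Young petunia leaf should usually give 300 ng from 20 mg, but cultured tissue can be watery, so rehearse on expendable material.

Grind frozen in the tube, add 400 µL of 2% CTAB with 1% PVP and fresh 0.2% mercaptoethanol, and heat at 60°C for 30 minutes. Treat with RNase A, extract with an equal volume of chloroform, and bind the aqueous phase with one volume of beads. Wash twice with 80% ethanol, dry briefly, elute in 30 µL of 10 mM Tris and quantify by fluorescence.

Norgen columns are fine for short reads if they comfortably clear 300 ng in the same trial. With their Plant/Fungi kit, try the 10 minute lysis at about 25°C as well as 65°C, since skipping the heat can improve recovery from young eudicot leaves, though petunia may not respond. Keep every supernatant until you have measured the yield.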